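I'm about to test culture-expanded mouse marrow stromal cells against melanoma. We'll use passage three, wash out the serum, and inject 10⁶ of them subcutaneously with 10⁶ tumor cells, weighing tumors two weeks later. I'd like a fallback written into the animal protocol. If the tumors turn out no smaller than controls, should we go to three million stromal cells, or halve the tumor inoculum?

Both fallbacks make the same move, which is to increase the treatment relative to its target. They assume that failure means too little. Yet a cell treatment can also lose its effect when there is too much, and a single null result can't tell you which side you're on. Your options take the ratio from 1 to 3 or to 2. If you're already above the useful range, either would bring another null and persuade you to abandon active cells.

Freshly isolated, CD45-depleted marrow stroma can do just this. Suppression is evident at a ratio of 0.1, faint at 1 and gone at 2, for reasons nobody has pinned down. Results vary among laboratories, and culture changes cells, so for yours this is a possibility to check with their own titration.

Write in a lower dose as the first fallback. Leave the tumor inoculum at 10⁶ and try 10⁵ stromal cells before altering anything else, with tumor-only and equal-number groups alongside, about twelve mice each. Add 3 × 10⁴ if you can. Should excess be the problem, the smaller doses ought to give lighter tumors. If they don't, report the null for those doses only.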